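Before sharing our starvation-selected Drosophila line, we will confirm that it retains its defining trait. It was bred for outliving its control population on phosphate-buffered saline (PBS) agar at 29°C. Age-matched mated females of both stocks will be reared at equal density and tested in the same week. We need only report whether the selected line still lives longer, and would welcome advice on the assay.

Any test that replaces food with a bare substrate changes more than energy supply, so its death times may fall short of what stores could support. In flies, PBS agar can give survival days shorter than a defined diet's mineral base does, for reasons not yet established. That would matter if you were claiming how long reserves last.

Your question, though, is which stock survives longer under the conditions that define the trait. Both may die with fuel remaining, and the ranking would still answer it. Use conventional PBS agar from one batch, with 15 females per vial at 29°C and 65% humidity. Transfer every second day, count deaths twice daily, and compare the two survival curves.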